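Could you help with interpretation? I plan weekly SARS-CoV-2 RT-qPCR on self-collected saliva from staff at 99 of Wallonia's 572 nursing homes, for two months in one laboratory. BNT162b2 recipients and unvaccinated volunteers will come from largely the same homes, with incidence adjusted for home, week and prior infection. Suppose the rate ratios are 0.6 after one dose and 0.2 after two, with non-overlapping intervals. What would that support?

Your 99 homes are about 17% of those in Wallonia, and they could cluster in certain provinces or have larger workforces than the rest. That would matter if you were estimating regional incidence, since location and size can affect how often the virus gets in and spreads.

Your rate ratios, however, compare staff from largely the same homes, with adjustment for home and week. A busy home in a hard-hit province raises exposure for vaccinated and unvaccinated workers alike. For the choice of homes to change your conclusion, the vaccine's relative effect would have to differ greatly by province or workforce size. There is little reason to expect that for the same vaccine in similar working-age adults, in one small region over two months, so it does not alter my reading.

The results would support an association of BNT162b2 with about 40% lower incidence of saliva-detectable SARS-CoV-2 infection after one dose and about 80% lower incidence after two. The non-overlapping intervals support a real difference between the dose groups, and that gradient is what you would expect from a protective effect. Because you test weekly regardless of symptoms, the outcome includes asymptomatic infections, so the finding extends beyond protection from illness.

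You could report these as adjusted effectiveness estimates, with their intervals, for nursing home staff during the study period, and conclude that two doses substantially reduce the chance of detectable shedding.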